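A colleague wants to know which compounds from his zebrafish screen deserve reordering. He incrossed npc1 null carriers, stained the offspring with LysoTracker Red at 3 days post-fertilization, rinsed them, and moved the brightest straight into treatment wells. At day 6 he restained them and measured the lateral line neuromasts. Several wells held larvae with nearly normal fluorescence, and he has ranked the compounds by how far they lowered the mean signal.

The ranking cannot support an order yet, because the apparently rescued fish may never have been mutants. Directly after staining, homozygotes are barely brighter than their siblings, which make up three quarters of the cross. Any sibling he plated would show normal neuromasts whatever the compound did.

He should genotype the remaining larvae, including vehicle controls, and recalculate using confirmed homozygotes alone.

The essential change for the repeat is to let the dye wash out before choosing fish. After one hour in 1 µM LysoTracker Red and three rinses, the larvae need **about two hours in dye-free egg water**, in the dark at 28.5°C. Once similarly stained wild types have dimmed, he should plate only larvae whose olfactory placodes still shine. Most should be homozygous, although support for the sort is limited and apparent rescues still need genotyping.

He can then compare candidates with vehicle and with a positive control of 2.5 mM 2-hydroxypropyl-β-cyclodextrin for three days. Even a real response would not establish benefit to internal organs, since neuromasts touch the water directly.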